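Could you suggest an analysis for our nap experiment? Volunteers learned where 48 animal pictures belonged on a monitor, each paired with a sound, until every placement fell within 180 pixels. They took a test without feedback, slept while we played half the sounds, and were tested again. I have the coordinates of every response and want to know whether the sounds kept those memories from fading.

Score each picture by how far it moved between tests: drift = sqrt((x2 − x1)² + (y2 − y1)²), where 1 is before sleep and 2 is after. Your generous criterion lets people retain slightly wrong positions, which the sounds presumably reactivate. Distance from the true position discards direction, so it can hide stabilization even after adjustment for baseline error.

With conditions pooled, confirm that most volunteers end up nearer their earlier placements than the targets; otherwise, use target error. Then test each volunteer's uncued minus cued mean drift against zero across the group. Report accuracy too, because stable memories can be wrong.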